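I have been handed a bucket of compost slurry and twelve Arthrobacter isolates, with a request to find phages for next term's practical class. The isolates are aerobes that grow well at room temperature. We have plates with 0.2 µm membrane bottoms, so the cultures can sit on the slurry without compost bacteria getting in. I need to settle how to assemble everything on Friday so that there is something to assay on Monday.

My instinct is to leave the lid loose, giving the aerobes air and letting evaporation pull slurry liquid upward. But phages get through without that pull, and I cannot count on the slurry to replace what the wells lose. I would risk weak broth titres and no recovery from agar. The priority is therefore adhesive PCR film, firmly stuck around every well. Aerobes can still support enrichment beneath it.

Would breathable film be a compromise? It is unclear whether sealing stops evaporation, downward drainage or both, and breathable film permits both, so I will skip it.

With the underdrain off, I will give each isolate broth and 0.5% agar wells containing 1 mM CaCl2, then seal without pressing on the membranes. The plate goes onto the slurry in a covered, Parafilm-wrapped tray for 68 hours at 20 °C and 100 rpm.

I do not know how these particular isolates tolerate sealing, so I will rehearse with a reservoir spiked with a known phage. On Monday, I will compare liquid levels with Friday's before filtering and plating.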